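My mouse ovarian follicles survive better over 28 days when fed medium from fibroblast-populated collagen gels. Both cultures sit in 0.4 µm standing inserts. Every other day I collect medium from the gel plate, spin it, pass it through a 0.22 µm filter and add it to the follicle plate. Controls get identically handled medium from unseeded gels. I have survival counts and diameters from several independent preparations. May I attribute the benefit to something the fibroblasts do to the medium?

Best answer: Yes. The time to doubt that reading is when living source tissue shares a well with the recipient for weeks. Fibroblasts can then turn up in the adjacent insert, even with fine membranes, and wrap its specimens in cells and matrix. Labs have had mixed results on this, so check for it if you ever adopt a shared well.

Your cultures occupy different plates, and everything you transfer is spun and filtered. The fibroblasts have no route to the follicles, so you have no need for lineage labels or a search for incoming cells.

Go ahead with the ordinary analysis. For each independent preparation, calculate the surviving fraction and mean diameter change in each medium. Subtract the control value from the treated value, then report the average difference with a confidence interval, counting preparations as your replicates. You can state that fibroblast-conditioned medium improves survival without contact between the two cultures. Identifying what the fibroblasts add to or remove from that medium is a separate question.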